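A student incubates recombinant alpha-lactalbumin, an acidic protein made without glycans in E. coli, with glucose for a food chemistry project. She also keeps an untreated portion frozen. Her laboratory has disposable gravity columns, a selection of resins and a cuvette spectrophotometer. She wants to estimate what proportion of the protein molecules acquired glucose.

**Which conditions should she choose, and why?**

After gel filtration, she should apply each sample to boronate resin in 100 mM ammonium acetate, pH 8.6, without magnesium. The traditional 250 mM buffer and added magnesium encourage acidic proteins to stick regardless of glycation. She should vary the salt with both portions, reducing untreated binding until further dilution spoils agreement between columns.

**How does she obtain the proportion?**

She pools the flow-through with the washes, then elutes with buffer containing 400 mM sorbitol, because less may give incomplete recovery. A stronger rinse should release nothing further. For each pool, she multiplies volume by absorbance at 280 nm, read against its matching buffer. The apparent proportion is eluate / (eluate + unbound), reported for both portions.

**What would show that the answer is believable?**

A facility's intact mass spectra should show few +162 Da adducts in the unbound pool and little unglycated protein in the eluate. She needs this check because the recipe originates from just one other protein on a different support.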